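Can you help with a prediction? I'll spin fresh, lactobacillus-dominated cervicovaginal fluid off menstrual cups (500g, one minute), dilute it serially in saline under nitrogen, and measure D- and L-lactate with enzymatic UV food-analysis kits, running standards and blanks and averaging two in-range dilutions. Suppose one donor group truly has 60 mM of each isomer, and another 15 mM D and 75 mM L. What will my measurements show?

If these numbers came out wrong despite good standards and blanks, I would suspect something present only in the fluid. The gentle spin collects it without removing the bacteria, so lactobacilli could keep making lactate, and nitrogen would not stop them. But shifting these results appreciably takes several millimolar of new product. Fermentation is already slow at vaginal acidity, and dilution thins both cells and substrate, so I expect little change with prompt handling.

I also wonder about the sample's own enzymes. Host L-lactate dehydrogenase could oxidise L-lactate during the D assay, inflating the 15 mM value, and clean standards would not reveal that. However, reaching the kit's range takes roughly a hundredfold dilution, followed by roughly twentyfold more in the cuvette. That leaves a trace of enzyme working far below substrate saturation, against a large excess of stereospecific kit enzyme. It would have to convert about 2% of the L-lactate to raise D by 10%, which seems unlikely and would show as continuing absorbance drift. The same dilution makes the sample's acidity and turbidity minor.

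I therefore expect your measurements to track the true values: about 60 mM of each isomer in the first group, and about 15 mM D and 75 mM L in the second. That gives totals near 120 and 90 mM, and D:L ratios near 1 and 0.2. These totals include both lactate and protonated lactic acid, and the second group's D assay may need a less dilute sample than its L assay.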